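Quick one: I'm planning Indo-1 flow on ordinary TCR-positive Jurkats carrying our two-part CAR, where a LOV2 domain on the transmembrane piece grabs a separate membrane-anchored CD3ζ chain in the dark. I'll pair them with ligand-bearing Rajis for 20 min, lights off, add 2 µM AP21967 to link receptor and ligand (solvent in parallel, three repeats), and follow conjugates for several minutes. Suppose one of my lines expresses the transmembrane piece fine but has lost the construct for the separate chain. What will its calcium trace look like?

The obvious expectation is a flat trace. The transmembrane piece provides ligand binding and the LOV2 docking site, but the ITAMs that recruit ZAP-70 are on the chain you've lost. AP21967 will still link receptor to ligand, with nothing attached to pass the signal on to PLCγ1 and calcium release.

What could undo that is the Jurkats' own TCR, since they still have plenty of endogenous CD3ζ. For it to rescue the response, either your receptor would have to recruit it or the Rajis would have to trigger the TCR independently. LOV2 captures the engineered chain through a dedicated binding partner, which native CD3ζ lacks. Association within the membrane would be plausible if your piece used a CD3ζ transmembrane segment, but nothing you describe suggests that, and it would defeat the purpose of a light-switchable design.

As for the Rajis, they carry MHC class II and B7 ligands, but they don't appreciably trigger the Jurkat TCR without a superantigen such as SEE. Costimulation and adhesion alone won't give a comparable flux. Holding the membranes closer together might cause occasional flickers in individual cells, but it is unlikely to produce a sustained population response. Any background from the 20 minutes of pairing will also be present in your solvent sample.

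The flat reading therefore holds. You should still see conjugates, possibly more stable ones after dimerizer, but their Indo-1 violet/blue ratio should stay at baseline for the whole run and overlay the solvent trace in all three repeats, apart from a brief disturbance at addition. Your intact line should rise clearly within a minute or a few minutes. The defective line will still respond to anti-CD3 or ionomycin, because its own signalling machinery is intact, but it will give essentially no calcium response to AP21967.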